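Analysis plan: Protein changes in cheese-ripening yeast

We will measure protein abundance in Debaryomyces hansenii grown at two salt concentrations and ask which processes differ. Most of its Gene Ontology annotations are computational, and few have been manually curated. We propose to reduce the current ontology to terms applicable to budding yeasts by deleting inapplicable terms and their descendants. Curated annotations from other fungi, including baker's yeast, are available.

The deletion will be preceded by a comparison with curated annotations. In the April 2024 release, the equivalent operation for green plants removes some curated functions, including epidermal cell fate specification in Arabidopsis roots. Whether fungi or other releases share this problem is an open question. If ours does, known processes would be silently absent from testing.

We will generate the deletion list with and without "regulates" links and intersect both versions with manually curated annotations from all budding yeasts. Our species alone has too few for an empty intersection to be reassuring.

If nothing overlaps, pruning will proceed unchanged. If a few terms overlap, we will consult their sources and reassign each annotation to a suitable term, preserve its term as a justified exception, or reject it as unsupported. If many valid annotations overlap, we will allow the clade's curated terms, terms exclusive to the clade and all their ancestors, screening the result for foreign ancestors and omitted yeast functions.

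We will record these decisions and test enrichment on the resulting set.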